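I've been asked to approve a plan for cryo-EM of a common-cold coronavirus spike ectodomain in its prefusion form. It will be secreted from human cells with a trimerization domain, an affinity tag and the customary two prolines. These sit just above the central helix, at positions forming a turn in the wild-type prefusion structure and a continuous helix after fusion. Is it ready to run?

The first worry would be that the trimer falls apart without its membrane anchor, but the trimerization domain covers that.

I pause longer over using mutations to exclude one shape, since they can also exclude any other that depends on the same structure. In HSV-1 glycoprotein B, the proline substitution H516P traps an open, primed intermediate, probably because the closed and postfusion forms both need a straight central helix. There, I would use gently extracted wild type or a disulfide fitted to the closed form.

That trouble requires the wanted state to have an unbroken helix where the proline goes. Our positions already form a turn before fusion, and straighten only afterwards, which is the textbook setting for proline stabilization. I'll approve the construct with both prolines, and we'll go ahead with affinity purification, gel filtration and ordinary grid screening.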